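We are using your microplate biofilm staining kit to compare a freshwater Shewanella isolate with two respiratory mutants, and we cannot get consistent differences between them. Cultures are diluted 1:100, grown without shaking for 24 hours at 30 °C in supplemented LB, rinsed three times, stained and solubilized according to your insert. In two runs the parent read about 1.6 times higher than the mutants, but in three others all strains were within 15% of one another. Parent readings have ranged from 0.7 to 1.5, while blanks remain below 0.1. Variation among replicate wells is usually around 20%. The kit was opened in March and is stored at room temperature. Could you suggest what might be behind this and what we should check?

The likeliest cause is variation in culture conditions, especially oxygen. Your low blanks and sometimes strong signal argue against kit deterioration. We suggest checking these in order:

1. Keep volume, lid and plate position consistent, since oxygen can mask respiratory defects. If the mutations affect anaerobic respiration, also test anaerobically with lactate and the relevant electron acceptor, typically 20 mM each.

2. Before solubilizing, photograph wells from the side and below, and score ring and bottom separately. A heavy ring at the liquid line can hide differences on the oxygen-poor bottom.

3. Start precultures of equal age at an OD600 of 0.05, using one batch of medium and fresh supplements. Record growth before rinsing.

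4. Stain at 12, 24 and 48 hours, since Shewanella biofilms can detach.

5. Rinse gently, remove floating pellicles consistently and avoid outer wells, aiming for variation below 15%.

Compare mutants with the parent on each plate. If differences appear only anaerobically, use that condition routinely.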